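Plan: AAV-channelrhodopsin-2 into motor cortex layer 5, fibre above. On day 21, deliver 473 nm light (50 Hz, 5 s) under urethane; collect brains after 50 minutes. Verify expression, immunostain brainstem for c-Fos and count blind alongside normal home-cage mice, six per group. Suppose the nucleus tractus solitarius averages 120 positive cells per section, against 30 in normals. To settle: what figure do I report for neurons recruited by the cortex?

c-Fos reports recent strong activation from any source. The nucleus tractus solitarius receives cardiovascular, respiratory and gut afferents, and urethane anaesthesia, with its changes in blood pressure, breathing and blood chemistry, can itself induce substantial c-Fos there. Fifty minutes, plus the time under anaesthetic before stimulation, is enough for protein to appear. Home-cage mice have none of this exposure, so it pushes the difference upward and could plausibly account for much or all of a fourfold rise. Surgery three weeks earlier and brief heating far away in cortex are lesser concerns.

There is therefore no figure to report for cortical recruitment. The excess of 90 cells per section belongs to the whole procedure, and blind counting cannot divide it between urethane and stimulation.

Add mice given a fluorophore-only AAV, with the same fibre, light, urethane dose and time to perfusion, and process them alongside a channelrhodopsin group. Report the difference between those two groups, with a confidence interval and the mouse as the unit, as the number recruited by cortical stimulation.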